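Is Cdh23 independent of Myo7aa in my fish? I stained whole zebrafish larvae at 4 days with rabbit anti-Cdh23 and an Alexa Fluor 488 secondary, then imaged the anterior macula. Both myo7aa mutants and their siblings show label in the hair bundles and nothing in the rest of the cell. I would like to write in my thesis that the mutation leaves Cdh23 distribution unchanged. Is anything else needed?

Yes. Your wild-type cell bodies are blank, so you could not have seen a loss there. Bundles can keep enough Cdh23 to stain even when the sparse cell-body pool is badly depleted. Detecting that pool takes amplification.

After the primary, wash well, postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock. Apply biotinylated anti-rabbit (1:250) overnight at 4°C and wash. Premix avidin and biotinylated peroxidase (each 1:100, azide-free block) for 20 minutes, apply for 25 minutes and wash again. Develop in fluorescent tyramide (1:50, prewarmed amplification buffer) for 20 minutes, then stop and wash in cold Tris-saline with Tween-20. Image through whole cells.

Tune primary dilution and timing until wild-type cell bodies stand clear of background without a plateau, then develop all larvae alike. Include Cdh23-deficient and no-primary controls, because background rises too.

Score bundles from a parallel Alexa stain. Report cell bodies only as relatively brighter or dimmer, since tyramide is nonlinear. The evidence for this is qualitative, so compare both stains yourself.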